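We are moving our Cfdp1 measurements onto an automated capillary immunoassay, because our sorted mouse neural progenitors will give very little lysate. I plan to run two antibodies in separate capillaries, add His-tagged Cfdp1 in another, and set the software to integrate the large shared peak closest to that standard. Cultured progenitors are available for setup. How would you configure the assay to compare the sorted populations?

Set the integration window by depletion. Capillaries depend on antibody specificity just as membranes do, so a shared peak near your standard can belong to something else. On conventional mouse blots, Cfdp1 seems to be the band around 45 kDa, with the 50 kDa signal probably off-target. The support is slim, amounting to one knockdown line without quantification, and apparent sizes can differ in capillaries.

Knock down Cfdp1 in the cultured progenitors and confirm that its RNA drops. Run control and knockdown lysates at equal concentrations, with a total protein assay to check loading. Use antibodies against unrelated parts of the protein, obtaining another if yours overlap. Include untagged recombinant Cfdp1 for position, and keep the tagged version for confirming antibody recognition.

Overlay the traces and examine each peak, including small shoulders. Integrate the one that shrinks with every antibody while total protein holds level. If the large peak persists while that one shrinks, exclude it as a likely off-target. If no peak shrinks, save your sorted cells until the identity is settled.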